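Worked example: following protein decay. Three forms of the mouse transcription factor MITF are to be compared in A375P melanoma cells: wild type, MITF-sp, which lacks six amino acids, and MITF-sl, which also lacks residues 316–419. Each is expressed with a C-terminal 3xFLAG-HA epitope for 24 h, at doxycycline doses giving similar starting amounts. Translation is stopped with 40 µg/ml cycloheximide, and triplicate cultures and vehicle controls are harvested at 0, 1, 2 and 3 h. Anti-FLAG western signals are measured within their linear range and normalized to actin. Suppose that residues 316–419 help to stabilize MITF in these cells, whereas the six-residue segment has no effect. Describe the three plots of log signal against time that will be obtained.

The epitope follows residue 315 in MITF-sl but follows the natural C terminus in the other two proteins, so we might ask whether the tag itself affects their decay. All three carry the same tag and end in the same residues, so any general effect is shared. To create or hide a difference, the tag would have to act selectively on the truncated protein, for example by forming a degradation signal at the new junction. Nothing here suggests that, and the comparison can be read directly.

For each protein, divide the FLAG-to-actin ratio by its value at time zero and plot the natural logarithm. With synthesis stopped and roughly first-order decay, each plot is a straight line falling from zero with slope −k, and the half-life is 0.693/k.

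Wild type gives a relatively shallow line. MITF-sp gives a line that overlaps it within the scatter of the triplicates, because the six missing residues do not affect stability. MITF-sl gives a steeper line, falling progressively further below the others at 1, 2 and 3 h. Actin changes little over this period, and the vehicle controls stay roughly level or rise slightly as synthesis continues.

The actual half-lives must come from the fitted slopes, but their order will be wild type ≈ MITF-sp > MITF-sl. Since MITF-sp and MITF-sl both lack the six-residue segment, the difference between their slopes measures the stabilizing contribution of residues 316–419.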